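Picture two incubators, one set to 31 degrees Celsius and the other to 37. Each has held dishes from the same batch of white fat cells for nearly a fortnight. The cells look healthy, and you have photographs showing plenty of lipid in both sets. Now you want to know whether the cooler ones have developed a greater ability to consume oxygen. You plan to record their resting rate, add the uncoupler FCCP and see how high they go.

Measure both sets at 31 degrees, and measure both sets at 37. Let each plate settle at its assay temperature for about ninety minutes without carbon dioxide, and titrate FCCP starting at one micromolar. Take away whatever respiration survives rotenone and antimycin, divide by DNA content, and compare the sets within each temperature. Then test whether the gap depends on which temperature you used.

Why bother with the cool run? You hardly need it to spot the resting difference, because adapted cells idle about two and a half times as fast as controls either way. You need it for the peak. At 31 degrees, they can clearly outrun the controls. At 37, the controls speed up, the adapted cells seem to be nearly flat out already, and the peaks can coincide. With only that picture, you would announce that adaptation spent their reserve and built nothing, and you could be wrong on both counts.

We do not yet know what sets that ceiling, and the evidence comes from mouse cultures in just one lab. Your four conditions will tell you whether your cells behave this way.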